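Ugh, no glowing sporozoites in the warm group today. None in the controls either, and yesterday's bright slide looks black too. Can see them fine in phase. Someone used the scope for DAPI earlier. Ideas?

My bet is that the scope is still on the DAPI cube, or the fluorescence shutter was left closed. With yesterday's bright slide black too, this almost certainly isn't your parasites. Assuming they're GFP, select the GFP/FITC cube, click it fully into place, open the shutter and turn off the transmitted light.

If it's still dark, put white paper on the stage and look for the excitation spot under a low power objective, keeping off the UV setting. You should see blue for GFP, or green to yellow for a red reporter. A violet or blue-white glow suggests that DAPI is still selected.

No spot means the source is off or blocked. The last user may have shut the lamp down, selected only the UV LED or turned the intensity to zero. Check those, then the neutral density sliders and both fluorescence diaphragms. A mercury lamp needs about 30 minutes to cool before restarting, and one that won't strike may need a new bulb.

A spot of the right colour points to the detection side. If you see fluorescence through the eyepieces but not on screen, check the camera port and reload your usual settings, because DAPI exposures are often far too short for GFP. Try 200 to 500 ms with automatic display scaling. If it's dark by eye too, look for an emission filter left on DAPI. Yellow highlighter on a slide makes a good test target, since yesterday's sample could have faded.

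Meanwhile, keep the dissected glands moist on ice and leave the remaining mosquitoes alive. If it isn't fixed in 15 minutes, borrow another scope or count both groups in phase with a haemocytometer, which keeps today's time point. Record fluorescence as not measured, and once it's back, image the controls first and use identical settings for the warm group.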